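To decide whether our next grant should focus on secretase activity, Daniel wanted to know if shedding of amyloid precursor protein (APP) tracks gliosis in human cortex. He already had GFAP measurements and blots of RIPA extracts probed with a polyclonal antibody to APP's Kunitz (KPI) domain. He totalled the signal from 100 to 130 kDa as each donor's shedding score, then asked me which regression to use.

Totalling that region is customary, but it can count protein that was never shed, so any correlation could misdirect the grant. Anti-KPI can detect a band near 100 kDa, possibly immature APP or APLP2, that neither sAPPα nor sAPPβ antibodies recognise. Before fitting anything, Daniel should co-probe with cleavage-specific anti-sAPPα and measure only the KPI band overlapping the upper sAPPα band. Even this represents pooled APP-KPI, because RIPA extracts contain full-length APP. For his shedding question, he should regress the upper band from each cleavage-specific antibody against GFAP.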